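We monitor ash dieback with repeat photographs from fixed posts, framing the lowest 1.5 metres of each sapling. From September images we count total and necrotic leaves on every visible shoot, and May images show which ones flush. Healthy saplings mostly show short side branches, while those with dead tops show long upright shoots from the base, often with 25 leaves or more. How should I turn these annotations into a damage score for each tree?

Those upright basal shoots with 25 leaves look like vigorous collar sprouts, and your frame captures them mainly on the sickest trees. Such sprouts can have much less necrosis and winter mortality than ordinary branches. Averaging everything visible could give a sapling with a dead top a better score than its healthy neighbour.

Trace each shoot to its origin and label it as branch or collar growth. Put those with more than 20 leaves in a separate class. For each tree and class, calculate the proportion of leaves that were necrotic and the proportion of shoots that died. Visit shoots that failed to flush, and treat any killed by girdling below the annual growth as missing.

Base the damage score on ordinary shoots. Where none is visible, leave that score blank and report crown dieback, then add a higher frame next season.

Evidence for the sprout effect is modest, and overlapping leaves can be undercounted in photographs. Verify some counts by hand, and plot both outcomes against leaf count within each site and year before settling on the cutoff.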